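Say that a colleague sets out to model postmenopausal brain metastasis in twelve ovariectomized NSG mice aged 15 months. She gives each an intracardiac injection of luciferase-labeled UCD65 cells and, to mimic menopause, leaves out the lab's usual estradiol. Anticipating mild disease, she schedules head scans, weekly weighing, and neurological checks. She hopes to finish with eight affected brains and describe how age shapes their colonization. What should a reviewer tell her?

Add body imaging and a humane endpoint for systemic tumor burden before injecting any mice. Although estradiol drives UCD65 metastasis in young animals, withholding it does not keep aged NSG mice clear, and removing their ovaries makes little difference. Essentially all will have growth outside the head. About four in five will have brain lesions, which progress more slowly than in young supplemented mice. Head scans alone could look reassuring while substantial disease builds elsewhere.

The rest of the plan needs these revisions.

1. Run a pilot for three to four months in aged and young ovariectomized mice, all without estradiol. Greater growth in the old mice means planning from their rates. Equal or greater growth in the young means aging may not be needed. No growth in either calls for verifying the cells in young mice given estradiol.

2. Build in the comparisons that a claim about age requires. Use ovariectomized mice under 12 weeks with and without estradiol, and unsupplemented mice over 52 weeks with and without ovaries. Brain lesions alone cannot show an age effect, since about half of young ovariectomized mice develop them without supplementation.

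3. Allow for about a third of the old mice dying of age-related causes. Dividing the desired number of affected brains by survival and incidence gives 8/(0.65 × 0.8), or about 16 mice. Twelve would yield only about six.

4. Deliver 500,000 cells into the left ventricle, and measure head and body separately against tumor-free background. Alongside the systemic endpoint, stop for 15% weight loss, neurological deficits, or difficulty eating or drinking.

5. Have a blinded reader count lesions in six 20 μm sagittal H&E sections, spaced 300 μm apart through one hemisphere.

She should resubmit with at least 16 mice per aged group and a care plan written for whole-body disease.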